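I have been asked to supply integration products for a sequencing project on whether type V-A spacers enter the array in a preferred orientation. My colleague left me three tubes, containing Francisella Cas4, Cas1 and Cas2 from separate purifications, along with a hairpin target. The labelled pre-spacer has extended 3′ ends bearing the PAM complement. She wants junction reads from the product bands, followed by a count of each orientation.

A rushed attempt would report that this pre-spacer cannot integrate, leaving us nothing to sequence. I would get that answer by combining all three proteins, as some type I protocols do. Here Cas1 can block Cas4 cleavage even with the PAM complement present, so the ends would never become short enough.

Cas4 needs a head start. I will give 10 nM DNA about 5 µM Cas4 by itself for 30 minutes at 18 °C, with magnesium and fresh DTT. A pilot titration and time course should tell me where shortened DNA survives. Only then will I add 1 µM Cas1, 5–10 µM Cas2 and 150 nM target, allowing 30 minutes at 30 °C before EDTA and proteinase K. My fallback is to co-express and co-purify the trio.

Since the order effect rests on limited gel evidence, I want all-at-once and no-Cas4 lanes alongside, plus pre-trimmed DNA to check the integrase. Products made this way are uncharacterised, so I will let the junction reads establish orientation and PAM removal.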